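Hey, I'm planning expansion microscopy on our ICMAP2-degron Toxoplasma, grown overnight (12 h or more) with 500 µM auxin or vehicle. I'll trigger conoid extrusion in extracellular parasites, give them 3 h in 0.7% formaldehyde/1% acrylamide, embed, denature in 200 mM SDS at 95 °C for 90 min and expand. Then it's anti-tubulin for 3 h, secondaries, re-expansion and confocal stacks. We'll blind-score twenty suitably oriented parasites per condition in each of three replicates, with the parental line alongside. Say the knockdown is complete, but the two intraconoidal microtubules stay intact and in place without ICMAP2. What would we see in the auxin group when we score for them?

You'd expect the auxin group to look like the controls, with a short, tubulin-positive pair running through the conoid in its usual position. The two lie very close together, so they may appear as one rod in some confocal views, equally in every group.

Could the antibody fail to get inside the conoid and make intact microtubules look missing? That would require depleted parasites to be much less accessible than controls. But 90 minutes in SDS at 95 °C strips membranes and denatures the proteins, and expansion then pulls that packed structure apart. Three hours is a normal incubation for these gels, and losing ICMAP2 gives no obvious reason for access to worsen. Any general weakness in staining would also show in your vehicle and parental samples.

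So the straightforward expectation holds. Across the sixty auxin-treated parasites, you should score the intraconoidal microtubules as present and correctly placed in most or nearly all, at about the control frequency, with similar occasional ambiguous views.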